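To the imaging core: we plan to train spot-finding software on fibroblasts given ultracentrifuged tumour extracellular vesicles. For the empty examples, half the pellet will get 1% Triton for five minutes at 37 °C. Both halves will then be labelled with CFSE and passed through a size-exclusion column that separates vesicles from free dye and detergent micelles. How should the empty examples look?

Most people would fear detergent damage to the fibroblasts, but your column deals with that. We would ask instead about defining "empty" by a harsh treatment. Detection often needs only a sturdy remnant, which can outlast the object it belonged to. Alkali separates DNA strands, for instance, yet some alkaline bacterial extracts, once cleaned, work in sequencing methods that need paired strands, for reasons unknown.

Your remnant could be anything large that carries protein, since CFSE marks amines and the column sorts by size. The software might learn to ignore real spots.

Be prepared for puncta about as plentiful as in untreated samples. Brief Triton before labelling can leave that much, even with dark dye-only and medium-only controls, and whether vesicles survive or aggregates are responsible is unknown. Take your empty examples from dye-only wells. Before calling any Triton sample a blank, compare both eluates by particle count, fluorescence and electron microscopy to verify that the labelled particles are gone.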